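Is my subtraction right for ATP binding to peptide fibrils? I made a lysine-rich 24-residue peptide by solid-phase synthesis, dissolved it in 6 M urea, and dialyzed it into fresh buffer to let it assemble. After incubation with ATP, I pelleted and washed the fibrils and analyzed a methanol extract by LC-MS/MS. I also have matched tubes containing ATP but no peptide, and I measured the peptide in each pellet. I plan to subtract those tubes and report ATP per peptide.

Go ahead with your subtraction: divide the moles of ATP in the pellet, less those in the peptide-free tube, by the moles of peptide recovered. That blank falls short when a protein comes from cells, because cellular ATP and ADP can stay with it through urea and dialysis. You would then also extract protein that had received no ATP and subtract its content. Your peptide was built on resin, so it had no host to take nucleotide from. Report the result as a lower bound, since washing can remove bound ATP.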